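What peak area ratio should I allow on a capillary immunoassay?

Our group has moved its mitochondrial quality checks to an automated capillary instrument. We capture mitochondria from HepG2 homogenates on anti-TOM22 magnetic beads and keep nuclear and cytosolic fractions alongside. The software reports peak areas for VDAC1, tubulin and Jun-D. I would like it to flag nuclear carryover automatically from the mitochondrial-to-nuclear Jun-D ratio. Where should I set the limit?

Jun-D in a HepG2 mitochondrial sample can come from the mitochondria themselves, and the same is true of c-Jun. Your beads collect that resident protein along with the organelle, and the instrument adds it to any nuclear Jun-D in a single peak. Because the resident share has not been established, no limit on your ratio is defensible. Build the flag around histone H3, which tracks nuclear chromatin.

1. Get an H3 antibody that works on your platform, and keep VDAC1 and tubulin. Switching to STAT3 or RelA would not help, since they too have been reported in mitochondria.
2. Disrupt the cells gently and remove nuclei at roughly 720 × g for 7 minutes. Save the pellet, and put only the top 70% of the supernatant onto the beads.
3. Choose a separation range that covers small proteins. H3 migrates near 17 kDa on gels, though its apparent size may shift in a capillary.
4. Run all fractions at the same protein concentration. Find the working range with a dilution series, because gel loading amounts do not carry over.
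5. Demand a large H3 peak from the nuclear fraction in every run. Without one, a flat mitochondrial trace could just be a failed assay.
6. Pass samples with enriched VDAC1, a small tubulin peak and H3 at or barely above the blank at your most sensitive exposure. Leave Jun-D out of the decision.
7. Flag samples with a definite H3 peak, and add a second clearing spin or ease the homogenization when you remake them.

Dilute some nuclear fraction into a passing sample to learn how little carryover your setup can see. Bear in mind that a pass does not cover endoplasmic reticulum or other organelles that accompany mitochondria onto the beads.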